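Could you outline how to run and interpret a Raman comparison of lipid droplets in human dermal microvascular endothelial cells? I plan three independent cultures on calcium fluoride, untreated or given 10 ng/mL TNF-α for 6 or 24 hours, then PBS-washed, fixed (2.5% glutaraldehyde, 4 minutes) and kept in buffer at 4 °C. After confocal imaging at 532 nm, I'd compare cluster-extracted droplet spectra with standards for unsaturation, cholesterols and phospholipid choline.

Glutaraldehyde reacts with primary amines, so it can modify phosphatidylethanolamine and phosphatidylserine as well as proteins. However, droplet spectra come mainly from triacylglycerols and cholesteryl esters, which have no amines, and choline's quaternary nitrogen is unreactive. Four minutes of fixation, shared by all groups, should leave your chosen markers essentially intact.

Keep storage times matched, and image in buffer at a laser power that leaves repeated spectra unchanged. Remove cosmic rays, subtract baselines, and cluster to extract the droplet spectra.

Estimate unsaturation from the 1656/1444 cm⁻¹ intensity ratio, calibrated against lipid standards measured with the same settings, and confirm it with the bands near 1266 and 3010 cm⁻¹. Use roughly 701 cm⁻¹ for cholesterol and its esters, 1740 cm⁻¹ for ester carbonyls, and 718 cm⁻¹ for phospholipid choline.

Compare droplet numbers and band ratios across treatments, using the three cultures as replicates. A higher 1656/1444 ratio after TNF-α indicates more unsaturated droplet lipid, while stronger 701 or 718 cm⁻¹ bands, relative to 1444 cm⁻¹, indicate more sterol or choline phospholipid respectively.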